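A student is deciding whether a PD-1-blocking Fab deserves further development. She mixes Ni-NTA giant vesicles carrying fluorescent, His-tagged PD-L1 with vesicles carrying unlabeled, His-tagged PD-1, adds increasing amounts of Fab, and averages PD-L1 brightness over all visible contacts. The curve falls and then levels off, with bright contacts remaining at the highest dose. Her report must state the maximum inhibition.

A quick reading would call the Fab a partial blocker, although the surviving contacts may contain no PD-1.

**Question 1. What else could hold them together?**

PD-L1 can accumulate between two vesicles that both carry it. A Fab against PD-1 should leave those contacts intact, so pooling them understates inhibition. Evidence for this self-binding comes from one laboratory, and she should test her own batch.

**Question 2. How should she test it?**

She should image PD-L1 vesicles alone at the assay loading in at least three preparations, with CD2 alone as a negative control. Using background-subtracted means, she calculates R = I(contact) / [I(free A) + I(free B)]. Protein values above 1, with a lipid dye near 1, indicate self-binding.

**Question 3. How does she obtain the inhibition figure?**

She repeats the titration with a distinct lipid dye marking PD-1 vesicles and separates the pair types. For PD-L1–PD-1 pairs only, including those that merely touch, the percentage of excess enrichment lost is 100 × [R(untreated) − R(Fab)] / [R(untreated) − 1].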